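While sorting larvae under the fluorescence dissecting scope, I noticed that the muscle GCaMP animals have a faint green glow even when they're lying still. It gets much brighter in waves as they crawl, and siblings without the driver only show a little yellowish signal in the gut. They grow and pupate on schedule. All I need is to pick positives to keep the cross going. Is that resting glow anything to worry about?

No, that glow is normal. GCaMP has some fluorescence at resting calcium levels, and body wall muscles are large enough for it to show. The bright waves are the calcium rises that drive each contraction, and the yellowish gut signal in the siblings is autofluorescence, largely from food. With development on schedule too, you can carry on.

Pick larvae with green body wall muscles that brighten as they crawl, since these carry both driver and reporter. Wandering third instars are easiest. Lift them off the vial wall with a damp brush, rinse off any food, and give any doubtful ones a gentle touch to make them contract. Moving 20 to 30 into a fresh vial is usually plenty. If you need virgins, collect females within about eight hours of eclosion at 25°C.

Unless the stock is homozygous or balanced for both transgenes, keep selecting each generation, because positive parents can still produce negative offspring.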